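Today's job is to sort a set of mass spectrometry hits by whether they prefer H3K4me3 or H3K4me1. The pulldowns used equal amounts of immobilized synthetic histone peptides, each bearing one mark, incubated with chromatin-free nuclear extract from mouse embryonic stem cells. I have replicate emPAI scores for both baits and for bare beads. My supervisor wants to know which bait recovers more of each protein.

Is there any reason I cannot just compare the scores? I know that comparison goes wrong when histone antibodies pull down cellular chromatin and the winner is read as a genomic location. Recovery then reflects the marks across everything a protein occupies. Polycomb proteins spread around weak promoters with similarly low levels of both marks, so they nearly tie, and PRC2 can be miscalled as an enhancer binder. In that experiment I would flag them by identity.

Here the baits are synthetic peptides, and the extract contains no chromatin. Nothing reaches the beads by sitting on a genomic fragment, so broad domains cannot influence the ratio. Polycomb subunits, if present, need no special flag.

I will do the ordinary analysis. I will average replicates, keep proteins well enriched over bare beads, and calculate emPAI(H3K4me3) / emPAI(H3K4me1). Ratios reproducibly above 1 indicate a preference for the trimethylated bait, and those reproducibly below 1 indicate the monomethylated bait. Differences within replicate scatter get no call. That answers my supervisor's question directly.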